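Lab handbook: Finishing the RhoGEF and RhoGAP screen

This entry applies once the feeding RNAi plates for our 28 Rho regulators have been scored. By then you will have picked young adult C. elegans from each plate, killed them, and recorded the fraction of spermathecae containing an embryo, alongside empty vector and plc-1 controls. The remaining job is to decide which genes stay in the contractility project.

The usual practice is to discard every clone with control-level occupancy, but such a knockdown can fail most transits in immobilized worms. Crawling may help empty a weak spermatheca. That mechanism is untested, and nobody knows how common these misses are.

1. Advance clones with raised occupancy or embryo fragments, since either suggests abnormal transit.
2. Film the rest, because counting cannot clear them. Begin with paralogs and partners of hits, and mark unfilmed clones unresolved.
3. Mount live young adults on 5% agarose with 0.05 µm polystyrene beads to prevent crawling. Record the first ovulation at one frame per second until exit or for 30 minutes.
4. Time entry, dwell and exit. Log unfinished transits as failures, since timing only successes hides defects.
5. Film five animals, or at least ten after any abnormality. Five will rarely miss a 60% failure rate but will miss a 30% rate about one time in six.
6. Compare timings and failures (Fisher's exact test) with identically mounted controls. These should almost always succeed, or the mounting needs fixing.
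7. Drop a clone only when both assays look normal, because they measure different things.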